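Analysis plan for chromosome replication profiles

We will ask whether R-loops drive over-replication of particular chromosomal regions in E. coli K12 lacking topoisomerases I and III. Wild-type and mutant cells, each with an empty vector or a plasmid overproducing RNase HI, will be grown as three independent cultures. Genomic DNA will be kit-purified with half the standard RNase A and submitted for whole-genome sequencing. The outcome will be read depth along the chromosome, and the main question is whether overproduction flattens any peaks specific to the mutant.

We will interpret rescue by RNase HI in the usual way, as evidence of hybrid involvement. That inference fails on S9.6 blots of similar preparations, where residual double-stranded RNA binds the antibody and is especially prominent in the unrescued mutant. Those blots call for RNase III digestion and scoring of the RNase H-sensitive signal. Our outcome is DNA copy number from sequencing, and no antibody is used at any stage. The cross-reaction has no route into the data, so no additional digest is planned.

1. We will harvest cultures at matched density in exponential growth, because growth state shapes replication profiles. A stationary-phase wild-type sample will provide a reference with nearly uniform copy number.
2. We will prepare all libraries by one protocol and distribute the groups evenly across sequencing runs.
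3. We will align reads to the K12 genome and retain those that map uniquely. Repeats, deleted genes and regions shared with the plasmids will be masked in every sample.
4. We will count reads in 10 kb windows and divide by each library's total retained chromosomal reads.
5. We will divide each window by its value in the stationary reference to correct for coverage bias, and take the base-2 logarithm.
6. We will define candidate regions as those raised above flanking DNA in the mutant but not the wild type, and apply the same boundaries to all groups.
7. For each culture, we will calculate peak height as the mean value within the region minus the mean of its flanks.
8. We will estimate the change in peak height with overproduction, with a confidence interval, treating cultures as the replicates. The wild-type pair will show any general effect of the plasmid.

Where overproduction reproducibly lowers a mutant-specific peak beyond any change in the wild type, we will conclude that DNA:RNA hybrids contribute to the extra DNA in that region.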